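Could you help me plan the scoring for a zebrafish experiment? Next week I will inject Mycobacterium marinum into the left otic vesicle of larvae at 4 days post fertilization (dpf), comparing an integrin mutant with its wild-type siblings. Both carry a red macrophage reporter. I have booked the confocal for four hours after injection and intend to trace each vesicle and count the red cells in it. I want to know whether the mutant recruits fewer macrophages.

Either inject a day earlier or enlarge your counting region. Your tracing would work at 3 dpf, but by 4 dpf macrophages enter the vesicle less readily and collect around it. Even wild types could score low, hiding a mutant defect. If you keep your booking, proceed as follows.

1. Image infected and mock-injected wild types with plenty of tissue around the ear. Plot macrophage density against distance from the vesicle wall.
2. Draw a band from the wall to where the curves meet. No validated width exists, so fix yours before comparing genotypes.
3. Count the interior and the band separately, and use their sum as your outcome.
4. For each genotype, subtract the mean mock sum from the mean infected sum. This accounts for resident cells and those drawn to the needle wound.
5. Confirm that your conclusion holds with a slightly narrower and a slightly wider band.

The evidence for this age effect is qualitative, so film a few larvae from one to five hours after injection to see whether your region captures the arriving cells.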